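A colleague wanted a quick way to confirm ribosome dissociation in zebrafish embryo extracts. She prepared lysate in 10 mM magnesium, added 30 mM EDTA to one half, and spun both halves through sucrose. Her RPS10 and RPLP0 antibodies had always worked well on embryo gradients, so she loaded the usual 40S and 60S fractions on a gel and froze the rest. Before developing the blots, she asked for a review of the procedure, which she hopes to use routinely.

The usual approach lets one protein stand for each subunit at its familiar position, but EDTA can change both the position and the protein content. Removing magnesium loosens rRNA, so subunits sediment more slowly and shed some proteins. In human lysate, 30 mM EDTA appears to dislodge practically all RPS10, which stays near the top, apart from 18S rRNA. Some RPLP0 leaves the large subunit as well. Her selected lanes could therefore suggest that the small subunits had disappeared.

She should thaw every fraction, including the loading zone, and divide each for RNA and protein extraction. The most important change is to map 18S and 28S rRNA independently in the two gradients. Loss of the polysome and 80S absorbance peaks, with rRNA still intact, will confirm dissociation. She can then blot the complete series beside input and retain only markers that travel with their rRNA.

The human evidence is narrow, and zebrafish may differ. Finding full-length RPS10 in light fractions without 18S, specifically after treatment, would indicate release in her extracts too.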